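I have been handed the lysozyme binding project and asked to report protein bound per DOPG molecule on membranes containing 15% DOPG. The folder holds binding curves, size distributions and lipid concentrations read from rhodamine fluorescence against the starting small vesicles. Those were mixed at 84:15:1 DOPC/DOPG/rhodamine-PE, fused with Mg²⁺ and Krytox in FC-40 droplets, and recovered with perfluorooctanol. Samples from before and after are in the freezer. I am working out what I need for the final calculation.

These vesicles passed through an oil emulsion, yet both their composition and their concentration were assigned from the material that went in. Fusion and release keep DOPC and rhodamine-PE only about a third as well as DOPG. My membranes are therefore probably nearer 35% DOPG. The fluorescence calibration would also undercount DOPG about threefold, inflating protein bound per DOPG by the same factor.

First, I will check fusion. A peak below 200 nm would suggest leftover small vesicles. In that case I will make a fresh pilot with 5.4 mM lipid, 20 mM Mg²⁺ and two volumes of FC-40 containing 20 mM Krytox and 1.4% (w/w) neutral fluorosurfactant, homogenized at about 29,000 rpm for three minutes.

Second, I will submit the before and after samples for LC-MS with internal standards. For each lipid, I will divide the standardized signal after processing by the signal before, then normalize to DOPG to get rᵢ. Calibrated DOPG concentrations could repair the denominator for the old curves, but those curves would still describe the wrong membrane.

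Third, I will calculate a new mix from my target fractions tᵢ, using xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). Provisional retentions of 1 for DOPG and one third for the rest give 5.5% DOPG, 93.4% DOPC and 1.1% dye.

Fourth, I will prepare batches at 4%, 6% and 9% DOPG, since this is an untested extrapolation from one formulation. I need to watch yield, which may drop as DOPG falls.

Fifth, I will remeasure each product and choose the one closest to 15%. I will also compare zeta potentials with extruded standards in the same buffer, remembering that residual Krytox or Mg²⁺ could move them.

Finally, I will repeat the binding curves and divide by directly measured DOPG. If vesicle size turns out to be unimportant to the project, I will simply extrude the target mixture instead.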